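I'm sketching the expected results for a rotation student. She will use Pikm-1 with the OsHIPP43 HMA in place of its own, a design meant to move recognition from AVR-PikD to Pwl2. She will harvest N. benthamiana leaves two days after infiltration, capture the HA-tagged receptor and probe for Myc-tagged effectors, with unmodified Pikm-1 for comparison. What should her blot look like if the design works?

Tell her to expect both effectors in the chimera's eluates. Unmodified Pikm-1 should recover AVR-PikD but not Pwl2.

That looks like broadened recognition, yet AVR-PikD does not activate this chimera and shows no detectable binding to the purified OsHIPP43 domain. It can associate with Pikm-1 without any integrated domain, so its band cannot tell her whether the design worked.

Have her join the CC domain directly to the NB-LRR region and include that deletion in her first co-IP, along with an unrelated HA-tagged bait, at matched inputs. Expect AVR-PikD with the deletion too. Comparable deletion and chimera bands, with the unrelated bait blank, show that the rest of the receptor suffices, though not that the contact is direct.

She should also score cell death, using Pikp-2 as helper because the chimera is autoactive with Pikm-2. Include a patch with no effector, and verify that AVR-PikD activates the unmodified receptor. When the chimera gives death with Pwl2, and none with AVR-PikD or without effector, she should call the switch successful.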